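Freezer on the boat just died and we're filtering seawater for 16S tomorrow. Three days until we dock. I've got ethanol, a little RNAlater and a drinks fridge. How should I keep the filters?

Use the RNAlater on as many filters as it will fully cover, and keep them in the drinks fridge. Three days at about 4°C is fine for 16S. Fold flat filters cell side inward and submerge each in about 1 ml in a small tube. For Sterivex cartridges, push out the seawater, add about 2 ml and cap both ends.

If there isn't enough for every sample you want to compare, put that whole set in 95 to 100% undenatured ethanol instead, since mixing preservatives can add bias. Drain the filters well first, include a blank, and label in pencil.

Ashore, freeze at −20°C or below. Cells come off in either liquid, so recover them at extraction by spinning down the ethanol or diluting and refiltering the RNAlater.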